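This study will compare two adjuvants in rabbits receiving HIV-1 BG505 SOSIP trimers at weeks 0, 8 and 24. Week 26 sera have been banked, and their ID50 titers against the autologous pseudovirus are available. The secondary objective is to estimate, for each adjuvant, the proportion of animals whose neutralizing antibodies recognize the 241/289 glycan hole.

P291S escape will not define responders, because it also occurs with C3/V4 antibodies. We will assay 241, 289 and 465 knock-ins individually beside C3/V4 mutants, defining loss as a mutant-to-parent ID50 ratio below 0.5. Hole calls will require 241 loss, largely preserved C3/V4 mutant titers, and footprints excluding fusion-peptide recognition. Losses at 357–360 or 396 will be coded "C3-region." Additional 339/392 glycan dependence with 241 unaffected will support guinea pig-type C3/V4. Additional T465N loss with 241 and 289 tolerated will support C3/465 provisionally, because T465N may not separate these sites.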